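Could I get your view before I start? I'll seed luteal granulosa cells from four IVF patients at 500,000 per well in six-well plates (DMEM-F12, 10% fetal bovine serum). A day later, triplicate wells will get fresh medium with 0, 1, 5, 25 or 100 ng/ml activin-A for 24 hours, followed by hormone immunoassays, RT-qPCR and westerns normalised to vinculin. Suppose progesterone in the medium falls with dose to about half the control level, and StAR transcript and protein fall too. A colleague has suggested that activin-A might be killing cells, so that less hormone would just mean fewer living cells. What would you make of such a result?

Let me think through what cell death would look like in your measurements. Progesterone in the medium is a total for the well, so on that reading alone, half as many cells could look just like the same cells making half as much. To explain the whole effect, though, activin-A would have to remove roughly half the cells, and remove them early, since the hormone accumulates over the full 24 hours. That would be obvious under the microscope as thinned cultures and floating debris, and again as poor RNA and protein yields. It would also be surprising, because 1–100 ng/ml is an ordinary signalling range for activin-A, and these cells are sitting in 10% serum for just one day of treatment.

The StAR results are more decisive. The protein is measured against vinculin, and the transcript, with the usual qPCR normalisation, against a reference gene. If some cells died and the survivors carried on as before, StAR and the references would fall together, leaving the ratios unchanged. A falling ratio means that the remaining cells contain less StAR. To rescue the killing idea, I would need activin-A to pick off the most steroidogenic cells while sparing the rest, and nothing here suggests that.

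The biology also fits without any killing. StAR delivers cholesterol to the inner mitochondrial membrane, the rate-limiting step in steroid synthesis, and it turns over quickly enough for reduced transcription to lower hormone output within a day.

So I wouldn't put the result down to cell loss. Provided the trend holds across your four patients, treating each patient as one replicate, I would conclude that activin-A suppresses progesterone production dose-dependently, to about half, most likely at least in part by lowering StAR expression.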